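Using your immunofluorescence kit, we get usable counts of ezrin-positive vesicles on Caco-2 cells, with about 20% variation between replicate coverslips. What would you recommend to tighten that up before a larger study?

Around 20% is reasonable for vesicle counts, so keep the staining protocol and tighten sampling first.

1. Image 10 to 15 preset fields per coverslip, aiming for at least 400 vesicles, which brings counting noise to about 5%.
2. Standardize seeding, passage range and days after confluence, since ezrin changes as Caco-2 cells differentiate.
3. Use one antibody master mix, time permeabilization exactly and wash gently, because large attached vesicles can be lost even in dilute detergent. If variation persists, count the same fields in transmitted light before and after staining, and try much less detergent if losses are large or uneven.
4. Take apical z-stacks and count blind, per cell or area, with fixed intensity, size and roundness limits to exclude microvilli.

Run three coverslips per condition, with every condition in each batch. Even at 20%, that gives a standard error near 12%, so further effort is best spent on independent cultures, whose variation should set your study size.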